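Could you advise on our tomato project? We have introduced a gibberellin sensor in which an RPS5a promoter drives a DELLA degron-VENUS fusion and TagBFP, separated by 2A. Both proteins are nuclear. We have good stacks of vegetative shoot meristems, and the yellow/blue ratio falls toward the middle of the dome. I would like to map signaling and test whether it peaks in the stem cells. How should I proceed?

First find out what the ratio looks like without hormone-dependent degradation. In Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP reads lower at the center even without a degron, which mimics higher signaling. The cause is unknown, and that evidence does not cover tomato, so you need your own baseline.

1. Make a nondegradable control with the same promoter, fluorophores, linker and localization. A hormone-insensitive degron is the closest match, but such a construct can be silenced, so build a degron-free version too. Confirm meristem expression in the generation you will image.

2. Image sensor and control under identical conditions. Calculate R = VENUS/TagBFP for every nucleus in one cell layer. Align meristems by primordium position and by their centers, ideally using a CLV3 marker.

3. Divide each control meristem's ratios by its peripheral median. Average matched positions across plants to obtain B(x), with bins fine enough to resolve the stem-cell domain. Show this next to the sensor map.

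4. Calculate R′ = R/B(x) and plot signaling as C − R′, using one constant above all ratios, such as 3. This correction is reasonable but unvalidated, and assumes that both lines share the same multiplicative bias. Regions where the control is flat can be read without it.

5. Test your hypothesis using each plant's center/periphery ratio of uncorrected R. Divide the sensor mean by the control mean and bootstrap plants from both lines for a confidence interval. Claim higher central signaling only if the quotient is convincingly below one.

6. Confirm that gibberellin treatment lowers the sensor ratio and leaves the control unchanged. Seek independent support, such as a FRET sensor for concentration, remembering that degradation also depends on receptors. A real central signal can coexist with a baseline dip.

Until the control is ready, report the lower ratio without attributing it to gibberellin.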